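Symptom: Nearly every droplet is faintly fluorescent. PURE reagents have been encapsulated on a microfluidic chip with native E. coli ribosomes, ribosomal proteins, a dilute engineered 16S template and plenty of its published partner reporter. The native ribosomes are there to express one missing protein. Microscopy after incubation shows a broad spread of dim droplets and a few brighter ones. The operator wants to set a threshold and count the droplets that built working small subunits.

A fluorescent protein looks the same whichever ribosome made it. A threshold based on empty droplets can therefore count native translation as assembly, especially since subunits built from unmodified parts are weak.

**Check.** Encapsulate native ribosomes with the reporter and no engineered 16S template. Prepare a parallel batch with a normal Shine–Dalgarno (SD) reporter, and a blank without any 16S. The first batch's intensity divided by the second's is the leak. Experience is mixed across labs, spanning undetectable to around 10%, so a published value cannot replace this check.

**Fix.** If the first batch exceeds the blank, try replacing the reporter's site with the complement of the standard strong SD, and complement the 16S anti-SD to match. Keep the start-codon spacing, verify antiparallel pairing, and supply purified bS1, which this pair needs. Leak may drop to background, roughly 2%. It is acceptable for the new subunits to read other messages too.

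**Verify.** Remeasure in droplets, and confirm that engineered output divided by native output on the same reporter has risen. Then set the threshold using complete droplets lacking only the 16S template.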